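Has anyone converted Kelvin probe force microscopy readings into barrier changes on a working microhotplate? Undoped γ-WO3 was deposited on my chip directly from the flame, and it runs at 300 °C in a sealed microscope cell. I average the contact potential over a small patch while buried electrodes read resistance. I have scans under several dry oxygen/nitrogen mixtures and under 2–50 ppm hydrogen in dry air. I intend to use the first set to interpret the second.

A microscope tip senses surface dipoles along with band bending, just as a large Kelvin probe does. That matters on flame-deposited, undoped γ-WO3, where changing oxygen can move the work function without a corresponding resistance change. The resulting curve may reverse direction, leaving nothing to calibrate against. Adsorbed oxygen molecules might be responsible, but support for this picture is slim, so let your chip decide.

Convert contact potential to work function changes, checking the sign convention and the tip's stability in each gas. Then graph resistance R and work function φ individually against oxygen level, including the return steps. You need two reversible increases and a straight plot of ln R against φ. If you don't get them, drop the calibration. Selecting a straight-looking stretch would make your barriers depend on that selection.

Next, treat the hydrogen scans independently, since they can remain log-linear at fixed oxygen. Obtain m from ln(R/R_air) = Δφ/(mkT), with kT about 49 meV. Finding m close to unity fits barrier-controlled conduction. However, dipoles that scale with the response also enter that slope, so quote barrier changes as a range.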